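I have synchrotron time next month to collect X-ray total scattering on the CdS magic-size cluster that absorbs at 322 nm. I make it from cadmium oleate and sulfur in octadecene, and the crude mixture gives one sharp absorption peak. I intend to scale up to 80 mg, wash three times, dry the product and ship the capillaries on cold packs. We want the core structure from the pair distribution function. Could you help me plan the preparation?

Make the new batch with phenylacetic acid replacing oleic acid in the cadmium precursor. Washing can turn some oleate clusters into ordinary quantum dots, making your structure look larger and more ordered. Support for phenylacetate is qualitative and varies between labs, so check an aliquot after each wash and drying for peak shifts or new absorption at longer wavelengths.

Reconsider the cold packs, because even powder can switch to the 311 nm isomer at 15 °C. Time that conversion in your material, control temperature through drying, shipping and scattering, and repeat the spectrum afterward.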